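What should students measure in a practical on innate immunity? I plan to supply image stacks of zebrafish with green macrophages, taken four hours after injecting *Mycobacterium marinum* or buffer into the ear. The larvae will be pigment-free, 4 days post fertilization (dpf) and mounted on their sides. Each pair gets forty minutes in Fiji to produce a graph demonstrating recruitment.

Best answer: Your students will have to draw a region, and people naturally trace the clearest edge available. But a visible edge may also be where migrating cells stop, so tracing it can exclude the very cells of interest.

Here they will trace the otic vesicle. That works at 3 dpf, but at your age macrophages get in less easily and cluster around it. The class could decide that bacteria barely attract them.

Supply images with generous margins, and have students count the vesicle and a surrounding ring separately, then add the two. Set the ring's width yourself beforehand, ending it where macrophage density in infected larvae drops to the buffer-injected level. The infected mean minus the buffer mean gives net recruitment. For a simpler worksheet with only an interior count, inject your larvae at 3 dpf.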